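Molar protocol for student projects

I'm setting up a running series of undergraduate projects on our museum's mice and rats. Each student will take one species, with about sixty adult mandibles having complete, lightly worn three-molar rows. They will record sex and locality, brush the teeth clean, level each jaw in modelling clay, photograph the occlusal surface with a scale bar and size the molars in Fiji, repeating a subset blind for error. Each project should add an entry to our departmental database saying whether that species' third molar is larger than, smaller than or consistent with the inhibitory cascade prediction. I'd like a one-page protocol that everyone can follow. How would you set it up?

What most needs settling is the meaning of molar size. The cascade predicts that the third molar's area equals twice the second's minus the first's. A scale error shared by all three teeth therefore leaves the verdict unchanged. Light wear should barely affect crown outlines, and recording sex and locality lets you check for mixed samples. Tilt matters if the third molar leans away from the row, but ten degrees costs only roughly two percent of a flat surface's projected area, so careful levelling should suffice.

Area is not the only defensible measure, though. Crown length is another, and an entry saying simply "larger" implies that the choice makes no difference. Is that safe to assume? Rodent third molars are often narrow, so suppose the relative lengths are 1.00, 0.80 and 0.65, and the widths 1.00, 1.00 and 0.80. Both measures predict 0.60, yet the third molar is larger by length, at 0.65, and smaller by area, at 0.52. This need not happen in every species, but a student using one measure would never know when it had.

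I would keep your selection, photography and repeats, and require both analyses on the same teeth. Students measure maximum length and width, multiply them to estimate area, and calculate (M3 − 2M2 + M1)/M1 per jaw separately for length and area. The database takes each mean, its 95 percent confidence interval and its verdict, with "consistent" meaning that the interval includes zero. Give a single verdict only where the two agree, and otherwise mark the species as measure-dependent.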